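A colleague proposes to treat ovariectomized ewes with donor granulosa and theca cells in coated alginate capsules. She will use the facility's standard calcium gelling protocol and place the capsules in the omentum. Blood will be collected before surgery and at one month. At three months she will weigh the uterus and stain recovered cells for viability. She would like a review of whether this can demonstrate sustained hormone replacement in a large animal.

Most people would start as she does, by confirming early secretion and then looking for live cells and a stimulated uterus at the end. Those checks can all be passed by an implant whose output is shrinking. In rats, some calcium-gelled, poly-L-ornithine-coated omental capsules give declining estradiol from roughly the sixth to ninth week onward. The uterus still benefits at day 90, and the cells are mostly alive. A one-month sample comes before the change.

Not every laboratory sees this decline with calcium gels, and nobody knows why. For sheep, it is grounds for monitoring before altering the formulation.

My main request is weekly plasma estradiol and progesterone through day 90, with an assay sensitive enough for ewes. She should sample empty-capsule and ovary-intact animals on the same dates, allowing for cycle stage and season in the intact group. At recovery, she should look for mineral as well as live cells.

The protocol should also say how she will respond. Stable estradiol with ordinary scatter means the gel is adequate for that period. Several weeks of falling estradiol with level progesterone should prompt a comparison of calcium and strontium gelling, whether or not mineral is visible. Cell source, dose, coating and site must match. She would need to work out the strontium chloride concentration and exposure time and monitor tolerability. The substitution keeps estradiol steady in the affected rat capsules, but its benefit and safety in ewes would be open questions.

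If progesterone also changes, or both gels lose output, she should examine cell loss, oxygenation and luteinization. With donor cells, that work should include looking for rejection.

I recommend approving the calcium-gelled pilot once the weekly sampling, controls and mineral inspection are added.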